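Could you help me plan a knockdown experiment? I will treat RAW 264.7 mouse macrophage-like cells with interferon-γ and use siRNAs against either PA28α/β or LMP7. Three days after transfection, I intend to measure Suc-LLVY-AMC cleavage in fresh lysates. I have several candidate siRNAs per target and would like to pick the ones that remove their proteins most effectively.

Rank them by immunoblot, probing every sample for both PA28 and LMP7. Ranking by cleavage could make you discard a good siRNA. Permanent PA28α/β deletion leaves cleavage close to normal in marrow macrophage gradient fractions, although purified cores respond strongly to PA28. It isn't yet clear whether that carries over to acute depletion, interferon treatment or fresh lysates.

A drop would also be ambiguous. In human myeloma cells, PA28α knockdown lowers activity, but LMP7 and doubly 19S-capped proteasomes fall too. As for removing LMP7 itself, outcomes range from lower to much higher cleavage across labs and preparations, for reasons that are unknown.

Test the assay in your hands with parental cells and both knockouts, ideally in the same line. Give them the same interferon treatment, confirm them by blot, and assay equal lysate protein from independent cultures. Include a nontargeting siRNA in each transfection.

If a knockout reliably departs from parental activity in either direction, you can use cleavage as an initial screen for that target. Make your final choice from the protein depletion on the blots.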